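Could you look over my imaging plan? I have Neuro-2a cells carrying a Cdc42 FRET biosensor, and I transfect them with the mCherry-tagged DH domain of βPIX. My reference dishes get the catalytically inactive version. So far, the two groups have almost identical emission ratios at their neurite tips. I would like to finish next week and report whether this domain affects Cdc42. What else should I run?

Reporting "no effect" now could miss activation in both groups. Myosin II restrains Dbl-family exchange factors by binding their DH domains. Even your inactive fragment can compete for that inhibitor and apparently set the cell's own enzymes loose.

Your priority is an mCherry-only dish. Divide each group's FRET ratio by that reference, matching expression, growth factor exposure and imaging time. If both rise equally, suspect something other than fragment catalysis. Labs disagree on this effect, so let your own dishes decide.

If they rise, precipitate native βPIX with an antibody recognizing a region outside the DH domain, and look for less myosin IIB per unit of βPIX. See whether blebbistatin, at 50 µM for 30–60 minutes, also activates Cdc42 or Rac1. Use pull-downs for that arm, because the drug fluoresces and blue light inactivates it.

Finally, Cdc42 activation can itself dislodge myosin. Before claiming cause, ask whether binding still falls with dominant negative PAK1, and whether knocking down one or several exchange factors weakens the FRET response.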